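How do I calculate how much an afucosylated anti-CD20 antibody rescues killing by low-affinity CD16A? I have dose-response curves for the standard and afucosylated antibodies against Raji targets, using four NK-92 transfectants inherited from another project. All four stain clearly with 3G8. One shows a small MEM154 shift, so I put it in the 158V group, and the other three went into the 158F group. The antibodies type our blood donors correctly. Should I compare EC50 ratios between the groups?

NK-92 transfectants can give weak MEM154 staining even when they express 158V and are clearly 3G8-positive. Your three "F" lines could therefore include V lines, and the comparison depends on resolving that first. The probable cause is receptor density, since CD16 staining on transfectants can be tens of times lower than on primary NK cells. The evidence is limited and that explanation is unproven, but successful donor typing does not establish sensitivity on your lines.

1. Replace all four labels with "CD16A-positive by 3G8; residue 158 undetermined."
2. Obtain verified construct sequences or, preferably, sequence amplified cDNA from each line across residues 48 and 158. Include parental NK-92, which retains endogenous FCGR3A, and a control without reverse transcriptase. Deep sequence any co-transfected line, because its variants may be unequally represented.
3. Regroup by sequence, keeping mixed lines separate. A V sequence stands even if MEM154 is faint. To use that stain as support, first show that verified V and F transfectants separate reproducibly with host, culture conditions and approximate 3G8 signal matched to yours.
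4. Record each line's 3G8 geometric mean fluorescence divided by its isotype value. Expression may affect killing too, although this measure is approximate because 3G8 somewhat favors V.
5. For each line, divide the standard antibody's EC50 by the afucosylated antibody's EC50. Compare the logarithms of these ratios between the confirmed groups, showing individual lines and their expression. If no line proves to be F, you need one before you can answer your question.

Don't use the killing curves to recover the labels. The variants can kill similarly at saturating antibody, and F's disadvantage at lower doses depends on the target. Overnight IL-2 withdrawal won't settle the matter either, since it can raise 3G8 staining without making MEM154 informative.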